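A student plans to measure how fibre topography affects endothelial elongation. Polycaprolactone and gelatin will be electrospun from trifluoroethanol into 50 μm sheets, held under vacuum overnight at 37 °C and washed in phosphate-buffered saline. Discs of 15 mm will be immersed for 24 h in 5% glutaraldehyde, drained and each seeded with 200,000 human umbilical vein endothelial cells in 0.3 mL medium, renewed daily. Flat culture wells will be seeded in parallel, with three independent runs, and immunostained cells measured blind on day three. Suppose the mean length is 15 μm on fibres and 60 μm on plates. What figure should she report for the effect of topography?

I start from what a seeding protocol assumes about its surface. Culture plastic is non-porous and carries essentially nothing over into the medium, so draining it is enough. An electrospun sheet containing gelatin behaves like a sponge, so I need to know what it holds when the cells arrive. Trifluoroethanol worries me little, since overnight vacuum and a wash should clear most of it from such a thin sheet. But that wash comes before the glutaraldehyde, and afterwards the discs are only drained.

A disc 15 mm across and 50 μm thick occupies about 9 μL. If it retains roughly 5 μL of 5% glutaraldehyde, which is about 0.5 M, dilution into 0.3 mL gives roughly 8 mM, or nearly 0.1%. That approaches fixative strength and is tens of times or more above what cells tolerate. Amines in the medium will consume some, but the cells settle directly onto the source, and changing the medium a day later is too late. A length of 15 μm is about the diameter of a freshly trypsinised endothelial cell, whereas healthy cells normally spread on gelatin-containing fibres. I therefore read these as cells killed or fixed before they could spread, and such cells can still immunostain.

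She should report no figure for topography, because the 45 μm, or 75%, reduction most likely reflects glutaraldehyde toxicity. She should quench the discs with about 0.1 M glycine, wash them extensively, equilibrate them in medium and confirm viability. She can then compare them with flat films of the same blend, crosslinked and washed identically, so that surface chemistry is matched.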